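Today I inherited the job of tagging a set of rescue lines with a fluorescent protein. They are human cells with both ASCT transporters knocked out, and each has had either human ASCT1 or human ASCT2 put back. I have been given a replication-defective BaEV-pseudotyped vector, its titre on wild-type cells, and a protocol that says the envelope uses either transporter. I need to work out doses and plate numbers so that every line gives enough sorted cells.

I should measure transduction on the ASCT1 line before scaling up, or else use VSV-G if the envelope does not matter to the project. The wild-type titre is essentially an ASCT2 titre. Human ASCT1 can give around a thousand times less entry, so my habitual safety margin would achieve almost nothing. A fusion test would mislead me, because ASCT1 fuses cells well.

For the pilot, I will run a dose series on the actual clone, the wild type and the unrescued knockout, all handled alike. Background could rival the signal, particularly after spinning, so I will subtract it and acquire roughly 100 positive events.

From the corrected fraction f and the multiplicity of infection, I get r = −ln(1 − f)/MOI. I can then interpolate with f = 1 − exp(−r × MOI), staying inside my tested range. The number to sort is the required yield divided by (f × recovery).

If that is impractical, I will sort a few cells, expand them and recheck ASCT1 expression, since rare positives may be atypical. The thousandfold figure is thinly supported, so my pilot takes precedence.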